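Sequencing the gene gyrB is meant to reveal the proportions of bacteria in food. Broad primers also copy a related gene, parE, which supplies most reads for certain species. Discarding those reads as clutter shrinks those species in the profile. Any cleanup that falls unevenly helps to determine the result.

**Worked case**

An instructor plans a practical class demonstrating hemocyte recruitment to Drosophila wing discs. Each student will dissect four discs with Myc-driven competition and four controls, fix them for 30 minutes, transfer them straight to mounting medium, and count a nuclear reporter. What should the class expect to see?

The material is a mixture whose members survive cleanup unequally, so the amount of cleanup sets which population is measured. Washes correspond to the read filter, and loosely held hemocytes to the discarded reads. This plan applies almost no filter.

That would suit the sequencing, where the discards are real signal. Here, though, many hemocytes stick casually to any disc. Students may well get high, scattered counts in both groups and decide that competition attracts nothing.

Washing should be adjusted like a reagent. Recruited cells probably hold more firmly, so controls ought to lose more, and that inequality is the demonstration. Add three or four 10-minute washes in PBS with 0.1% Tween-20, rotating gently, since harsh treatment can empty both groups. Not every laboratory sees this pattern. Before the class, count discs after zero to five washes, and pick a point that leaves controls sparse and competing discs populated.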